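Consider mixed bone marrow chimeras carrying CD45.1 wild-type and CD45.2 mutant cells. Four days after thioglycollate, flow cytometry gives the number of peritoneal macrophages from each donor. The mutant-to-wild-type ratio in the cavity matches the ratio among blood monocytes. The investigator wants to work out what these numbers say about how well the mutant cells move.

Let cells enter at rate I and leave at per-cell rate k. Then dN/dt = I − kN, which settles at N = I/k. Halving both preserves N, so matching ratios could hide poor motility.

Now accelerate exit with LPS for four hours. Neglecting entry over this short interval, retention relative to PBS is R ≈ exp(−4Δk), where Δk is the added hourly loss rate. Influx has dropped out.

Accordingly, randomize day-4 chimeras to LPS or PBS, confirm wild-type depletion, and compare log mutant-to-wild-type ratios. Mutant enrichment suggests slower exit. Because disappearance need not mean movement, always test sorted, LPS-unexposed cells in transwells too.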